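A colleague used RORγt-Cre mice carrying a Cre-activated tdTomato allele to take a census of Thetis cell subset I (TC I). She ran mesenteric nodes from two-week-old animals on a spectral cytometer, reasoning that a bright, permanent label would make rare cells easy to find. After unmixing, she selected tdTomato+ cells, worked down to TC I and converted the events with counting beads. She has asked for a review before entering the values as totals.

These values describe fate-mapped TC I and will understate the total. The subset expresses RORγt so weakly that a direct reporter overlooks something like half of it in these nodes, and most of those overlooked cells remain unlabelled by RORγt-Cre as well. Neither a bright fluorophore nor good unmixing can reveal a label that was never switched on.

She should remove the tdTomato requirement. The revised path is live singlets, CD45+, lineage-negative, CXCR6−, MHCII-high and NCAM1+, with a fluorescence-minus-one sample defining the last step. Everything in that gate counts. She can then scale its events by the ratio of added to acquired beads and divide by the share of the sample she stained.

Labelled and unlabelled proportions should accompany each animal's total. No fixed multiplier will rescue her original figures, since the rough size of the loss comes from one direct reporter at one age and site. AIRE in the tdTomato-negative cells would support their assignment, and sequencing them after sorting would be stronger evidence.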